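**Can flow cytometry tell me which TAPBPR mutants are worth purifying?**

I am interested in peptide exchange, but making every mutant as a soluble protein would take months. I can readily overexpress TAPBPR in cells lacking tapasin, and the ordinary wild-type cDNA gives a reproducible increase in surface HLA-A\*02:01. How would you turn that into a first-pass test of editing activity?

**Best answer:** Change the anchor before you screen anything. Keep TAPBPR's luminal domain and replace its transmembrane domain and tail with the HLA-G transmembrane domain, so the protein gets out to the cell surface.

Your present construct mostly stays in the ER and Golgi, where it seems to support partly folded MHC-I without being very selective. Consequently, even TN6, a valid negative control for binding folded MHC-I in vitro, gives substantial rescue. On the HLA-G anchor, TN6 stops rescuing while wild type continues, making the signal a useful stand-in for editing.

Start with five samples: empty vector, plus wild type and TN6 on each anchor. Subtract vector fluorescence from the others, then divide each TN6 value by its matching wild type. Look for a high native ratio and a chimeric ratio around zero. If both remain high, don't call your readout editing. This pilot matters because the pattern is established only for overexpression with HLA-A\*02:01 in one cell background.

Score your mutants the same way, staining for total and surface TAPBPR as well. Purify the best for exchange assays, remembering that failed rescue doesn't prove inactivity.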